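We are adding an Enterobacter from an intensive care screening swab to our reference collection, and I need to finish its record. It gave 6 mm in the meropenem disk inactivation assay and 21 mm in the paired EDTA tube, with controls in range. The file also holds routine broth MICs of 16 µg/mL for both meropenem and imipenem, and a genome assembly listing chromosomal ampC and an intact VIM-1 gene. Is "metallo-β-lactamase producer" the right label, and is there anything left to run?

Yes, that label is right, and you need no more assays to support it.

I would hesitate if the disks were your only evidence, or if the isolate were carbapenem susceptible with no matching gene. The inactivation assay is so densely inoculated that a weak chromosomal serine enzyme can sometimes use up the meropenem. EDTA may then rescue the disk by holding back susceptible cells. Such isolates need a serine-inhibitor test or sequencing before anyone settles their status.

Your file already answers that concern. VIM-1 is a metallo-β-lactamase, and the organism resists both carbapenems at an ordinary inoculum. The accompanying ampC is expected in Enterobacter and does not change the interpretation.

Finish the record in the normal way. Enter the 6 mm zone as mCIM positive and the 15 mm increase as eCIM positive, since the threshold is 5 mm. Attach the MICs and gene result, and label the stock as a VIM-1 metallo-β-lactamase producer. Make sure infection control has the result so that precautions continue.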